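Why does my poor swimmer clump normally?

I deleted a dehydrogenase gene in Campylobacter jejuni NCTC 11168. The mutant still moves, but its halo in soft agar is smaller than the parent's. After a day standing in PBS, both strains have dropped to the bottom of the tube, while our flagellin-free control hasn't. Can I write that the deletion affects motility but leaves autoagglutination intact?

First change the liquid: rerun the assay in Mueller-Hinton (MH) broth with 0.002% Tween-20, and take your main reading at 24 hours. A mutant that retains some flagella can look just like its parent in PBS, and switching to plain broth may not help. Your flagellin-free strain cannot tell you whether the assay picks up anything milder than total loss.

Here is how I would set it up.

1. Grow the parent, your control and preferably three independently made mutant clones overnight on MH agar. Separate clones protect you from mistaking phase variation for an effect of the deletion.
2. Harvest into MH broth and make 5 mL suspensions at OD600 1.0, each containing 10 µL of 1% Tween-20. Use three glass tubes per strain. On this first run, prepare PBS and detergent-free broth sets too.
3. Take 1 mL off the top straight away and read it against its own medium.
4. Park the remaining 4 mL in air at room temperature where nobody will bump it.
5. Carefully read the top 1 mL after 24 hours and after 48 hours.
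6. Work out 100 × (initial OD − later OD) / initial OD for each tube.

You are looking for a mutant that settles less than the parent but more than the control. If that gap closes on the second day, agglutination is probably just slower. If both strains are already clear on the first day, use extra tubes for earlier readings. Then lock in your conditions, repeat from fresh cultures and report all the media you tried.

The detergent may work by weakening adhesion, but that is untested, and the recipe has support for only one gene. Check your conclusion by complementation, flagellar counts under the electron microscope and swimming in 0.4% MH agar. Other agars can hide or even reverse a swimming defect.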